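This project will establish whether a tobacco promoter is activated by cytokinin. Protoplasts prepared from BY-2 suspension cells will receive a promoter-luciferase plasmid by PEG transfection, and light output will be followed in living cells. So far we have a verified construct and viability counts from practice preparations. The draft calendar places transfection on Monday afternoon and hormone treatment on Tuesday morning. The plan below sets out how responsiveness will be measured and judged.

Move the whole assay to Monday, with luciferin about 6 hours after the final wash and hormone an hour later. By Tuesday, luciferase expressed without hormone could obscure most of the induction, even in cells whose native genes respond normally. Baseline normalization would not rescue that false negative.

Rest the cells near 25°C, then distribute them into four or more wells per condition with 200 µM D-luciferin. Record at 5-minute intervals for an hour and verify that the groups match. Apply 1 µM trans-zeatin or vehicle and keep recording for up to 10 hours. The endpoints are the ratio and the difference of the treated and vehicle areas under the post-treatment curves.

Six hours is provisional for tobacco, since the timing derives from a single Arabidopsis culture. Begin with a pilot covering 4, 6 and 8 hours plus overnight, and select the clearest hormone effect relative to well-to-well scatter, regardless of brightness. Before declaring the promoter unresponsive, confirm by qPCR that a native cytokinin target was induced.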